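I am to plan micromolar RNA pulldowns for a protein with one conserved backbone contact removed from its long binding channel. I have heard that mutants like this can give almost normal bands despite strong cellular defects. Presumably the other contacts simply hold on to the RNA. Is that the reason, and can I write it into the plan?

Such bands do occur, though not consistently across labs, and one is my first expectation here. Compensation by other contacts is the best bet for the cause, but I cannot state it as fact. A substantial loss of affinity, masked by saturating concentrations, could look the same. I would need Kd values before saying how tightly the mutant binds.

I will compare mutant and wild-type recovery per input under our conditions, alongside beads carrying no RNA, and list the mutant as a binder unless it sinks to that background.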